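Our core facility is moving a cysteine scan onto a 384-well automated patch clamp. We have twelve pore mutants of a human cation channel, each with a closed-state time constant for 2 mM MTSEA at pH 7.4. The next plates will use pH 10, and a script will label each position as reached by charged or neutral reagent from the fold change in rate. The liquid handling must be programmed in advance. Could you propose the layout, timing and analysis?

The most valuable change is to give each mutant dilute wells at both pH values. A fold change alone assumes τ = 1/(kC), yet millimolar reagent can drive modification close to a limiting speed, apparently because the cysteine is exposed by a slow conformational change. Then τ ≈ τmin × (1 + K/C), where C is the active concentration and K gives half the maximal rate. A tenfold loss of active reagent might only double τ, and more thiolate need not accelerate anything, so your script could mislabel positions.

1. Assign replicate wells to 2 and 0.1 mM at each pH. Make reagent just before addition, because it will hydrolyze on the deck.

2. Measure the final pH and compute the charged fraction as 1/(1 + 10^(pH − 8.5)). Relative to pH 7.4, it drops tenfold at 9.5 but thirtyfold at 10.0.

3. Program repeated exposures totaling four to five expected time constants. With a provisional K of 0.2 mM, charged reagent at 2 mM total would act about twofold slower at pH 9.5 and fourfold slower at 10.0. Dilute alkaline wells could take far longer. Extend any condition that misses its plateau.

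4. Interleave buffer-only applications to correct for rundown, measure inhibition after washing, and add cysteine to the internal solution as a scavenger.

5. Have the script regress τ on 1/C separately for charged and neutral MTSEA, with free intercepts. The intercept estimates τmin, and slope divided by intercept estimates K.

6. Choose the species that places every condition on one rising line. Require the correct rank order too, since the most dilute point can dominate a regression. If neither fits, flag the mutant for checks of cysteine ionization, hydrolysis and pH-dependent gating.

This picture rests on little evidence and its mechanism is unproven, so fit every mutant separately. Wherever the intercept is negligible, use proportional scaling.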